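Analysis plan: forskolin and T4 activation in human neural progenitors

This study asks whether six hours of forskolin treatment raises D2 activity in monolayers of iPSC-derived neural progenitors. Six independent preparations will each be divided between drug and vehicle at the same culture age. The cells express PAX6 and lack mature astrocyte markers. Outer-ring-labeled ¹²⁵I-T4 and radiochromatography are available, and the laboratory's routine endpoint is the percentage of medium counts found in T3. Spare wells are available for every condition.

A quick reading of the medium could declare forskolin ineffective when the extra T3 had simply stayed in the cells or been degraded by D3. Precursor-rich organoids can give such false negatives. The cause is unsettled and monolayers may differ, so medium will be checked against sonicates from matched wells.

The primary endpoint will be sonicate activity. Pilot reactions will contain 50–100 µg protein, 100,000 cpm freshly purified tracer, 2 nM T4 and 20 mM dithiothreitol in 200 µL phosphate-EDTA-sucrose buffer. Every tube will receive 10 nM unlabeled T3 to limit product loss to D3. Following 1–3 hours at 37°C, the full volume will be extracted with 400 µL cold methanol and separated.

Rates will be calculated as 2 × (sample T3 fraction − blank T3 fraction) × pmol T4 ÷ (mg protein × hours). Acceptable runs must be linear and consume under 20% of substrate. Those showing T2 or reverse T3 will be repeated with more unlabeled T3. Drug and vehicle will be paired by preparation, and differences will be described as changes in enzyme capacity.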